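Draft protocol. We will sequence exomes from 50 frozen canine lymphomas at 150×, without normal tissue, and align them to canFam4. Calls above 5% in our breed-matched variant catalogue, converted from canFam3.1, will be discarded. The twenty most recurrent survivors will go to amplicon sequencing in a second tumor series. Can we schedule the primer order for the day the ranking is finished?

Comments. Fixation damage would be the usual reason to wait, but this tissue is frozen. My hesitation is that candidates qualify by not being listed as common. Whatever a catalogue omits passes such a test, however widespread it is.

An inherited allele lost in conversion would recur across dogs and take one of your twenty places. In human GRCh38 exomes, a newer gnomAD release can remove about a quarter more coding variants at this cutoff, probably in part because of conversion losses in the older one. For dogs this is only a suspicion, but absent cannot be read as rare. Before ordering:

1. Normalize the calls and annotate them, keeping missing frequencies distinct from zero.
2. Remove anything above 5% in any current canine exome, genome or breed resource, checking quality flags.
3. Compare old and new removals on identical calls, counting those previously unlisted.
4. Rank again, and test the leaders in matched normal tissue where obtainable.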